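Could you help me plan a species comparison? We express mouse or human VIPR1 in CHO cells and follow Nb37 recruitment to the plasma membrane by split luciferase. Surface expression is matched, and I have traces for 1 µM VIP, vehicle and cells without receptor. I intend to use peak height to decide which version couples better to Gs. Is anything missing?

Your peaks could differ because of Gq/11, which VIPR1 can also activate and which contributes to Nb37 recruitment. Your controls cannot reveal that. For each receptor, preincubate half the cells with the Gq/11 inhibitor YM-254890 (1 µM, 30 minutes, 37°C) and half with 0.1% DMSO, then record without washing. Normalize wells to baseline and subtract each half's own vehicle trace. Compare the species using the responses that survive inhibition. The evidence comes from just two receptors overexpressed in HEK293 cells, so overlay treated and untreated curves to check the effect in CHO cells.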